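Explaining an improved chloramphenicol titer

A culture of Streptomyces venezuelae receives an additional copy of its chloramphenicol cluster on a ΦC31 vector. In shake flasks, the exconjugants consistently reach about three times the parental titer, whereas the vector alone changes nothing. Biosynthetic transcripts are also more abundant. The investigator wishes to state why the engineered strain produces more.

These observations cannot establish dosage, because the added cluster also occupies a new chromosomal position, and either change could raise expression. Remove the entire native cluster, confirm loss of production, and integrate one verified copy at the ΦC31 site. Ferment independent clones of all types together. A return to the empty-vector titer supports dosage, a match with the two-copy titer shows that relocation suffices, and a value between them suggests both. Relocation has limited, conflicting support and sometimes gives no gain, so test each background before naming a cause.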